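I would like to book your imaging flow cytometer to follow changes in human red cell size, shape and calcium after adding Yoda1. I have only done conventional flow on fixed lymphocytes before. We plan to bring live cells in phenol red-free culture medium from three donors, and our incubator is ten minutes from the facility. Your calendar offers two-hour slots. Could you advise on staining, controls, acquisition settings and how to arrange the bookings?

I would book one assisted pilot slot, then one two-hour slot per donor. Add Yoda1 at the instrument, because calcium rises within seconds and shape would change during your walk.

1. Load cells in your lab at about 0.5% hematocrit with 2 to 5 µM Fluo-4 AM for 45 to 60 minutes at 37 °C. Wash, allow 15 minutes for de-esterification, and transport warm, dark and unfixed.
2. Bring 50 µL aliquots at about 20 million cells/mL. Keep medium protein and calcium constant, and add 10 to 25 mM HEPES to hold pH.
3. Include unstained cells, matched DMSO, an ionomycin positive control, and Yoda1 with excess EGTA to confirm calcium influx. Try 1 and 5 µM Yoda1 in the pilot.
4. Use 60x if available, low speed, brightfield and 488 nm excitation. Set laser power so the positive control has no saturated pixels. Collect 5,000 to 10,000 focused single cells, gating generously to retain spiky or shrunken ones.
5. Acquire a baseline, then about 2, 10, 20 and 30 minutes, recording actual times. Sample loading hides the initial rise, so use conventional flow or microscopy if that matters.
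6. Analyze area, circularity and Fluo-4 intensity in face-on cells, since edge-on discs look misleadingly small.

If your medium is RPMI/Albumax, water loss with 1 µM Yoda1 can take about six hours to show, so early area changes may just reflect shape. For shrinkage, stagger 6- and 24-hour treatments and matched DMSO in your incubator to finish within one slot, checking the timing in your pilot. Please confirm biosafety approval for unfixed human blood before booking.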